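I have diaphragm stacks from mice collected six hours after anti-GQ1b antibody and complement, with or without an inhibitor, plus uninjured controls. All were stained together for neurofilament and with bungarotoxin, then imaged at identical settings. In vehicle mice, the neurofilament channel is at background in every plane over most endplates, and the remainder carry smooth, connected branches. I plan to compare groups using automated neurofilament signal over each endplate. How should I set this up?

Draw masks from the bungarotoxin channel alone and measure background-subtracted neurofilament signal inside them, as you planned. Selecting on that channel ensures that endplates with no nerve staining stay in the sample.

Signal becomes misleading when injured neurofilament remains in place as stained fragments, as it can six hours after anti-GM1 injury. Terminals then have to be scored for continuous branching. Your vehicle endplates are either empty throughout the stack or supplied by connected branches, so loss of signal does reflect the injury.

Sample at least 100 endplates per mouse from coded files, and apply the same mask and background rules throughout. Average the signal within each animal, then compare inhibitor with vehicle using animals as replicates. Show the uninjured group alongside them to indicate how complete the protection is. You can also report the percentage of positive endplates, using a threshold fixed before unblinding.

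Confirm that antibody deposition is similar in both injured groups, and check whether retained neurofilament goes with reduced complement deposition.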